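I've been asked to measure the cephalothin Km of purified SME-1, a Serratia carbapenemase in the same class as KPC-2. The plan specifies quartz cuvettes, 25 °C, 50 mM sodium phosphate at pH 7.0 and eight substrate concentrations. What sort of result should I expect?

One ingredient vastly outnumbers the substrate and is never varied. At such an excess, even feeble interactions can change a reaction. I remember that strong buffer, harmless alone, can make organic acids suppress bacterial growth far more severely, possibly through ionic strength.

My abundant ingredient is phosphate. If it competes with cephalothin, I'll get a tidy curve with an inflated Km, and underrate the enzyme. For SME-1 that is only a suspicion, since β-lactamases differ.

For KPC-2 it is established: phosphate competes with a Ki near 7 mM, so 50 mM raises Km and inhibitor IC50 values severalfold. I'll start in 10 mM HEPES with 150 mM NaCl at pH 7.0. Then I'll run curves in each buffer from 10 to 100 mM, equalising ionic strength with NaCl. If Km climbs while kcat holds, I'll work well below that buffer's fitted Ki.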